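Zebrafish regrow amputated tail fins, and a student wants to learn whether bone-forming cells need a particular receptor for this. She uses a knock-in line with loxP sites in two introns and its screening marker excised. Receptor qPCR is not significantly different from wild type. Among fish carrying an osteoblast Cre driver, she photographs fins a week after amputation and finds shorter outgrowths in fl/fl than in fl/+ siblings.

Every cell inherits the insertions, but only some undergo deletion. Hence, observed deficit = inherited allele effect + local deletion effect. The first term can be the whole deficit, because marker-free intronic insertions can nearly eliminate protein without shifting qPCR.

Fish lacking Cre isolate that term. Measure their receptor protein and regrowth, then, assuming additive effects, calculate from mean outgrowth lengths:

Local effect = (Cre;fl/+ − Cre;fl/fl) − (fl/+ − fl/fl).

Only this remainder supports an osteoblast requirement. If Cre-negative homozygotes lack protein and regenerate just as poorly, the responsible cell type is still unidentified.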